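A hurried reader of averaged questionnaire scores might decide that a left rubber hand feels as much one's own as a right one, when brushed beside the real right hand. Actually, ownership drops, while the feeling of touch on both hands persists and props up the average. Bundling outcomes makes a selective effect harder to detect.

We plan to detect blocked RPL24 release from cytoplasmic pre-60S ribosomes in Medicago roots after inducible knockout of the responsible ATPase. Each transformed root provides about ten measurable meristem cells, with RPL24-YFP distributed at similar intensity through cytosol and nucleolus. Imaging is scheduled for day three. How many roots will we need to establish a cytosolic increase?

This calculation rests on a bundled outcome, whose uninformative portion can shrink the expected difference. Bound RPL24 stands for ownership here, and free RPL24 for touch. The experiment could prove too small and falsely suggest normal release. Worse, the free pool might decline, and an image offers no separate items to rescore.

Arabidopsis RPL24C-YFP, also abundant in the cytosol, becomes fainter there during a block, an unexplained departure from yeast and human cells. If Medicago behaves similarly, no sample size will reveal a rise. Pilot the Medicago version of YFP-NOG1-1, a nucleolar factor presumed to need RPL24 removal before it can leave. Confirm its low cytosolic baseline, and check RPL24 retention in cytosolic 60S fractions by mass spectrometry. Then calculate root numbers from the new reporter's background-subtracted cytosolic gain and the variation between roots.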